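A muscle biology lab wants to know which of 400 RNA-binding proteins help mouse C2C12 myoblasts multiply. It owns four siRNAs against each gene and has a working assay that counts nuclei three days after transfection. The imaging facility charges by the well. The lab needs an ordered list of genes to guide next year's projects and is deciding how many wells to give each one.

Model a well's normalized log count as g + b + e. Here g is the gene's effect, b is the sequence's bias, with variance B, and e is noise, with variance E.

Averaging four separate siRNAs with independent biases over r runs costs 4r wells and gives error variance B/4 + E/(4r).

Now put all four in one well at the same total dose. If their biases roughly average there too, the variance is B/4 + E/r, for only r wells.

Separate wells therefore shrink only the noise term. In siRNA screens, B usually dominates E: repeats agree far better than different sequences do. Quadrupling the wells leaves the B/4 floor untouched, whereas adding sequences lowers it. Dilution may also weaken off-target effects within a mixture.

The design follows. Pool the four equally at, say, 20 nM total. Run twice so that failures show, normalize within plates, and rank each gene's average. Put further wells into new sequences against the leading genes.

The averaging assumption is approximate, and evidence for pooling is narrow and mixed. In myoblasts, test a subset in both formats with equal replication, retaining pools unless singles correlate clearly better with independent siRNAs.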